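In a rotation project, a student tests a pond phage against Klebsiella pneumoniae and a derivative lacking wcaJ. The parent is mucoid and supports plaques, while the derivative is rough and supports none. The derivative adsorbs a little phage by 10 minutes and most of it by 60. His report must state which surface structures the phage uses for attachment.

A quick verdict of "capsule plus a slower second receptor" could propose a receptor that does not exist.

**Why is this mutant insufficient?** Roughness and resistance do not prove that all capsular material is lost. ΔwcaJ cells can keep high-molecular-weight polysaccharide and gradually collect most phage, yet other rough mutants collect almost none.

**What should he add?** He needs at least one different capsule mutant, assayed at both times and the same cell density. Percent adsorption equals 100 × (1 − free titre / time-matched cell-free titre). He should also purify polysaccharide from about 10⁹ CFU of every strain, parent included, and compare size patterns on alcian blue-stained 12% SDS-PAGE.

**How should he decide?** A late rise confined to mutants with large polymer favours residual polysaccharide. A rise without detectable polymer warrants testing another receptor with double mutants. The link is only correlational and laboratories' findings conflict, so he must check his own strains and identify any stained material with capsule antiserum or a specific depolymerase.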